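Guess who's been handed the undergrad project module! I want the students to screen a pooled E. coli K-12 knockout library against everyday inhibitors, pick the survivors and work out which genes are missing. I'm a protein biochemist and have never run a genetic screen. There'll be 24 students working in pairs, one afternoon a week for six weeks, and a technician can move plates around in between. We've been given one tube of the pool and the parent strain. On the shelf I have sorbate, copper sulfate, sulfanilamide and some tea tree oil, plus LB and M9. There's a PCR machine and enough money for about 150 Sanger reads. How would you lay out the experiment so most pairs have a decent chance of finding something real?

I would use sulfanilamide on M9 (LB antagonises it) and copper on LB, skipping volatile tea tree oil and pH-sensitive sorbate. Have the technician keep all sulfanilamide plates, including controls and retests, bagged at 37°C all week, since resistant mutants can grow too slowly on sulfonamides to show by 48 hours. Beforehand, freeze pool aliquots, pilot both selections (the wait on M9 may differ) and test gene identification on one clone.

1. In week one, find doses that just stop the parent, using twofold steps.
2. Plate about 100,000 pool cells at doses around that, alongside parent-only controls.
3. Restreak eight survivors per pair.
4. Retest against the parent by spotting dilutions.
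5. Run arbitrarily primed PCR outward from the library's cassette, sequencing eight products per pair at most and saving the remaining reads for repeats.
6. BLAST the flanks and pool results.

Spontaneous resistance can masquerade as a hit, so trust genes recovered repeatedly, and confirm with an independently obtained knockout.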